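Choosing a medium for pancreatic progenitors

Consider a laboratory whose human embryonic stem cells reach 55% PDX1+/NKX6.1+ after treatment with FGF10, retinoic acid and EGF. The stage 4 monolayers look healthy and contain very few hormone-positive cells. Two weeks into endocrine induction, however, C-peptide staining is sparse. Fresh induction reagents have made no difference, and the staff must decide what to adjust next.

Pancreatic and intestinal markers can occupy the same cell. When BMP signaling is left uninhibited, many apparent progenitors may express CDX2, and such cultures can produce very little C-peptide. Neither a good double-positive percentage nor a scarcity of premature endocrine cells excludes this state.

To detect it, stain stage 4 cells simultaneously for PDX1, NKX6.1 and CDX2, with definitive endoderm as the negative control. Express triple-positive cells as a fraction of all PDX1+/NKX6.1+ cells. Whole-culture CDX2 is a poor substitute, since productive cultures may express it in NKX6.1-negative cells.

Where overlap is extensive, try 50 ng/mL Noggin throughout stages 2–4, checking that progenitor numbers hold up. Giving 100 nM LDN193189 during stage 2 alone can produce an equally clean profile with no endocrine benefit. The decision must therefore rest on function. Run the original and revised conditions through one induction protocol, examine NEUROD1 and NKX2.2 after about three days, and confirm with C-peptide/NKX6.1.

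The supporting evidence is narrow, and CDX2 is not a proven cause of failure. Calibrate any cutoff against each line's final yield.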